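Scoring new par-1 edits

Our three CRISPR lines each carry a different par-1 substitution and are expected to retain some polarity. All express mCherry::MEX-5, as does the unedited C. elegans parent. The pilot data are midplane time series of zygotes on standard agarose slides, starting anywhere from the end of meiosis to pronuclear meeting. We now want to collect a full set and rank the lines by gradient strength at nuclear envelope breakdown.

Series like these arise because dissection releases zygotes of mixed ages. Older ones polarized in the uterus, while younger ones must do so squeezed under glass. That can scatter a weak mutant's values while sparing the parent, so uniform handling cannot protect the ranking.

1. Ready the microscope and 2% agarose pad before dissecting in M9, because the usable period is brief.
2. Mount promptly, log coverslip contact and stage immediately in transmitted light, noting the delay. Leave fluorescence off to avoid biased selection.
3. In all lines, accept only zygotes between maternal pronuclear migration and envelope breakdown at contact. Two stationary pronuclei may mean polarity is still forming.
4. Discard younger and uncertain cases, including pilot recordings. Waiting cannot undo early compression.
5. Measure everyone at breakdown, since weak gradients can fade in mitosis. Subtract untagged-embryo background from the means of fixed anterior and posterior windows, then divide anterior by posterior.
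6. Plot ratios against mounting stage, because this rule derives from just one allele. If the youngest accepted mutants shift or scatter, adopt a later cutoff for all lines and confirm with fresh embryos.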